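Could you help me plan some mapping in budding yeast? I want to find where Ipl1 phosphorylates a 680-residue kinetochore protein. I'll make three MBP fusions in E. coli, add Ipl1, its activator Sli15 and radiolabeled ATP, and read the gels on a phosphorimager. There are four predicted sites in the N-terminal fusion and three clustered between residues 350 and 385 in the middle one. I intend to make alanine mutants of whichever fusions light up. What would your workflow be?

Before abandoning a blank fusion that has predicted sites, assay it alongside a shorter piece containing them. With Aurora B, a kinesin fragment can give no signal while a piece from within it labels well. The evidence is a single fragment pair, so your own comparison must show whether Ipl1 and your protein behave similarly.

If the middle fusion is negative, let the cluster at 350–385 set the new boundaries. Do this however strongly the N-terminus labels, since brightness doesn't tell you which sites matter.

Run long and short versions together at matched loading with Ipl1 and Sli15. Include a known substrate. Count only bands missing from the kinase-dead, MBP-only and no-substrate lanes, because the kinase preparation can label itself.

Should both versions label, retain the region and suspect the original assay. Should neither label while the known substrate does, move the region down your list but leave it there. Should the short one alone label, keep the region, locate the residue by alanine substitution or mass spectrometry, and call it a candidate until you have evidence from the native yeast protein.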